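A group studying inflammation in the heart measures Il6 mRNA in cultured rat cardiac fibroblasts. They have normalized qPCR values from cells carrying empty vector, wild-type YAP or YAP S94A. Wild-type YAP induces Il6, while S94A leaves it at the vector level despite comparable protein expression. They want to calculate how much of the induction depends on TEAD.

As a simple model, let vector cells give a baseline B, and let YAP add T through TEAD and U through other partners. Wild-type YAP then gives B + T + U.

Subtracting the S94A value isolates T only if the mutation removes T and spares U. But S94A also weakens association with serum response factor (SRF), so it may remove both. A return to baseline is then compatible with T being positive, zero or negative. Depleting TEAD while keeping YAP wild type leaves the other routes available, which leads to this procedure.

1. Measure the TEAD paralogs and target all expressed ones together.
2. Combine vector or wild-type YAP with control or TEAD shRNA, adding SRF shRNA if possible.
3. Confirm that the cells are healthy and that Cyr61 and Ankrd1 fall. If these targets persist, the test is uninformative. Ctgf responds to both factors and cannot separate them.
4. Using linear expression values, calculate R = (YAP − vector under knockdown) / (YAP − vector under control). Each subtraction removes its own baseline, so R ideally estimates U / (T + U). Inspect the raw values for baseline shifts.
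5. Read R near zero as support for a requirement, and R near or above one as evidence against it, although residual TEAD cannot be excluded. Intermediate values suggest partial dependence or incomplete knockdown.
6. Restore shRNA-resistant TEAD to check specificity. Include versions unable to bind DNA or YAP to test whether the transcriptional complex is involved.
7. If TEAD is dispensable, nominate partners by target-set enrichment among genes induced within hours of YAP activation, and deplete each. Test whether S94A weakens candidate binding and whether candidate depletion lowers YAP promoter occupancy. Binding in lysates does not prove direct contact.

Evidence for the SRF mechanism is thin and comes from basal-type mammary cells, and many YAP targets do need TEAD. Until they have R for these fibroblasts, the group can say only that Il6 induction requires the mutated region.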